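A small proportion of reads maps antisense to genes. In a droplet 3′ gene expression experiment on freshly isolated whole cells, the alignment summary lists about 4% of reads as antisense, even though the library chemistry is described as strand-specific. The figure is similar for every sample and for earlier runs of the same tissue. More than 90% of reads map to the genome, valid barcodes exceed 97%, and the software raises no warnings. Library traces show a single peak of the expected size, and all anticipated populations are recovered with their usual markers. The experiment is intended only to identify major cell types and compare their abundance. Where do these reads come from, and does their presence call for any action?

No action is needed. About 4% antisense is normal for droplet 3′ libraries, and your other metrics indicate a healthy experiment.

Strand specificity is never perfect. The oligo(dT) primer can bind A-rich stretches in first-strand cDNA, and the template-switching oligo can misprime or invade a strand, producing fragments with reversed orientation. Some reads also reflect real antisense transcription or incompletely annotated genes on the opposite strand. Nuclei, and analyses that include introns, typically give higher figures.

Standard pipelines exclude antisense reads from gene counts, so the cost is just a little sequencing depth, with no meaningful effect on major cell types or their proportions. Carry on with the analysis, and revisit the strand setting and library preparation only if a future comparable sample jumps well above your usual level.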